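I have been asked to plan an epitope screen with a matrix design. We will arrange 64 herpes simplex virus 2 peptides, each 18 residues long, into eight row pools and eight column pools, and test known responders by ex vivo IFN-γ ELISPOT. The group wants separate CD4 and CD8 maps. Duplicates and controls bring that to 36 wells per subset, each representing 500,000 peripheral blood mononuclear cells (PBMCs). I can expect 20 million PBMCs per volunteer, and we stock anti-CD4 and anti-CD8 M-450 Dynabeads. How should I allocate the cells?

The detail that matters is that both maps must come from the same 20 million cells. If I split them, deplete one subset from each half and discard the beads, I get only 20 wells per subset. Yet with peptides this long, CD8 cells still on their beads give about as many spots as CD4-depleted PBMCs. One anti-CD8 separation will give me 40 wells of each.

I cannot do it the other way round, since bead-selected CD4 cells give substantially fewer spots than CD8-depleted PBMCs. My procedure will be as follows.

1. I will count the PBMCs, add about five washed anti-CD8 beads per expected CD8 cell, and mix for 20 minutes at 4°C.
2. On the magnet, I will collect the unbound cells for the CD4 map, checking by flow cytometry that CD8 depletion exceeds 95%.
3. I will wash the bound cells twice and leave their beads on for the CD8 map.
4. Each fraction goes into 1 ml of medium per 5 million starting PBMCs, so 4 ml here, and I will plate 100 µl per well.
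5. CD8 wells get each peptide at a final 3.3 µg/ml, and CD4 wells get 0.33 µg/ml, with matched DMSO controls.
6. After 24 hours, I will develop the plate and report spots per 500,000 starting PBMCs.

I must resist using one dilution throughout. CD8 responses to long peptides fade or disappear at the lower dose, with or without beads, while the higher dose reduces CD4 counts for unknown reasons. Either error could hide a positive row or column. I need no extra antigen-presenting cells, as adding them leaves CD8 counts unchanged.

The matrix changes the layout, but these are still the beads, cytokine and known viral responses for which equivalence holds. I will keep all 16 pools and plate both fractions of one anti-CD8 separation.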